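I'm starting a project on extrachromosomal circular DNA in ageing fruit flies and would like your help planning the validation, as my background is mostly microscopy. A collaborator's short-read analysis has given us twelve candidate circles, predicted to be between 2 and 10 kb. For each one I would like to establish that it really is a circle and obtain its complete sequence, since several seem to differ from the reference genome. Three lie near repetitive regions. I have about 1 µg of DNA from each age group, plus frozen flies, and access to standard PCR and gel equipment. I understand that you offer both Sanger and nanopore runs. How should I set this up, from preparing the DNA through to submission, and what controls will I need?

I would use exonuclease digestion and outward-facing PCR, with nanopore for complete sequences and Sanger for junctions.

- Spike 500 ng per group with a little unrelated plasmid. Digest with Plasmid-Safe and ATP at 37°C, replenishing daily until a chromosomal control stops amplifying, then heat-inactivate and purify.
- Confirm the plasmid survives, and include undigested and no-template controls. Tandem duplications also give outward products, so digestion is essential.
- Run long-range PCR with back-to-back primers in unique sequence, allowing for 10 kb. A second, offset pair covers the first primer sites. Alternatively, try PrimeSTAR GXL with one inward-facing pair spanning about 130 bp. Gel-purify the long band, if present, which carries the whole circle with internal copies of both primer sites. This still needs digestion.
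- Submit purified, Qubit-quantified amplicons, typically 20 to 50 ng/µL, checking the submission requirements first.

If the repeat-associated candidates fail, try phi29 amplification of digested DNA, then debranching and nanopore sequencing. Optimise on gently extracted DNA from spare flies.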